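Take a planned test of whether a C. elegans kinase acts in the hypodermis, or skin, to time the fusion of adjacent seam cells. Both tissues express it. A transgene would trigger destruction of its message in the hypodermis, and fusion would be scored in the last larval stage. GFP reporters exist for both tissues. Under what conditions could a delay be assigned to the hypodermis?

Silencing RNA in the seam equals RNA made there plus RNA imported.

Native dpy-7, weakly active in dividing seam cells, contributes to the first term, so drive the hairpin with hypodermis-only dpy-7syn1.

The second term needn't produce visible silencing: in C. elegans, hypodermal GFP hairpins strongly silence hypodermal GFP without noticeably dimming seam scm::GFP. Hence, start with ordinary worms.

Neither term is thereby proven zero, and spread varies between labs, so test a GFP hairpin against both reporters. If the seam dims, remove import with a sid-1 mutation and retest. Credit the hypodermis once seam kinase transcripts prove undiminished.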